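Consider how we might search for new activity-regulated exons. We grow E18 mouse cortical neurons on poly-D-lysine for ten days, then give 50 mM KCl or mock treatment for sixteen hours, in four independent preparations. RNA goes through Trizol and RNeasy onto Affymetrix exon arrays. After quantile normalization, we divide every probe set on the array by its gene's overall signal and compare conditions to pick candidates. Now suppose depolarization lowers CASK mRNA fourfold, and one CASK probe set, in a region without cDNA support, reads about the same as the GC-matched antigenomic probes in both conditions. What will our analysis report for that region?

The thing to follow is what happens to the numerator and denominator of your ratio. Dividing by gene signal assumes that a probe set's intensity rises and falls with the transcript. A probe set that reads the same as GC-matched antigenomic probes is measuring background, which stays put when CASK mRNA falls. With no cDNA support either, the region probably isn't appreciably present in the mature message.

Suppose that probe set reads 50 in both conditions, while the CASK gene signal falls from 1,000 to 250. Its normalized value goes from 0.05 to 0.20, a fourfold rise, or a log2 splicing index of +2. The artefact is the reciprocal of the measured expression change, so it could easily rank among your strongest candidates. Array compression might make it somewhat smaller. Quantile normalization won't remove it, because that aligns whole-array distributions, and four preparations will reproduce it because the fall in CASK is real. Subtracting background alone would leave an unstable ratio of values near zero.

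Could this be a real unannotated exon whose inclusion rises just enough to offset the drop? That would require a nearly reciprocal change while the exon stayed below detection in both conditions. Nothing in these data supports that, and background alone explains the result.

Your analysis will most likely report a novel CASK exon with about fourfold greater inclusion after depolarization, and it will be a false positive. Before calculating ratios, require probe sets to be detected above GC-matched background in most replicates of at least one condition, and require the gene to be expressed in both. Then flag any candidate whose raw signal is flat while its index mirrors the gene's change, since cross-hybridizing probes can do this above background too. Confirm the survivors by RT-PCR across the flanking exons. This region should drop out at the detection filter.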